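Dear student,

A calcium indicator is supposed to tell us when neurons fire. In the mouse dentate gyrus, though, heavy expression of a slow one increases excitability, sometimes to the point of seizures that early and final checks both miss.

Actin reporters are meant to show how cells move, yet Utrophin-GFP slows fly pupal fat cells, probably by stabilising their actin. Each tool delivers a fine signal from a cell it has changed. Now to your proposal.

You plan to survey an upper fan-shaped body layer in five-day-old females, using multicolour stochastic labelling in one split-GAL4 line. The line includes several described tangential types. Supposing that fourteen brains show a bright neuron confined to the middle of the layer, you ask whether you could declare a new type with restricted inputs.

Those fourteen neurons would all have lived with the same foreign proteins, so their agreement cannot reveal what those proteins do. Your driver is the counterpart of the two reporters, with shape at stake instead of activity or speed. A split-GAL4 line can apparently truncate the arbors it labels. We suspect toxicity, but don't know the cause or how many lines are affected. You might be naming a stunted version of a known cell.

I would call it putative, because brightness and repetition within one line don't establish normal extent. See whether the described types also fall short here compared with other lines. Then look for your cell with a driver sharing neither hemidriver, keeping the reporter constant and recognising it by soma and tract. Report lines as well as cells, and accept restricted coverage only if that second source reproduces it.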